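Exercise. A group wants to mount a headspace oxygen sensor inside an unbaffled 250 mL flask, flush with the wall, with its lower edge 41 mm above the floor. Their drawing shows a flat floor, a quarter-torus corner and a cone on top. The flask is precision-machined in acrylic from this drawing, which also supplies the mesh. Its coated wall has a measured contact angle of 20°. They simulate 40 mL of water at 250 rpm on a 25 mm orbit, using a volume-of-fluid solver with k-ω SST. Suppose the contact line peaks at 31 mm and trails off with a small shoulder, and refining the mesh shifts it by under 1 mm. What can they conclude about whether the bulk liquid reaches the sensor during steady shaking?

The gap to explain away is 10 mm, between a predicted crest at 31 mm and a sensor edge at 41 mm. Taking the orbit as a diameter, shaking supplies a sideways acceleration of about 0.9 g, so water climbing a few centimetres is reasonable. With such low viscosity, it should circulate as one body in step with the shaker.

My first worry would be whether the simulated vessel is the real one, because the corner and taper control how high a given volume rises. With blown glass, that could matter considerably. Here the flask and mesh come from the same drawing, and machining errors should be tiny beside the gap. The flush sensor adds no obstacle to throw liquid upward.

Wetting comes next. A 20° contact angle gives a meniscus about 3 mm high on a vertical wall, so even handling it poorly is unlikely to consume the margin. The wall may retain a thin film, but that is left where the wave has already passed, and is distinct from bulk liquid.

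The small shoulder could reflect real drainage behind the wave or the solver's treatment of the moving contact line. Either way, it lies below the peak. Refinement moves the result by under a millimetre, which makes resolution an unlikely source of a large error. It doesn't validate the turbulence model, but crest height depends mainly on gravity, rotation and volume, so I would expect that choice to affect the tail more.

They can reasonably conclude that bulk liquid should stay below the sensor during steady shaking at these settings, and go ahead with the 41 mm position. I am fairly confident, although this remains a prediction and doesn't cover startup splashes or condensation. The one check I would make is to film the transparent flask at operating speed, with that height marked, before cutting the mount.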